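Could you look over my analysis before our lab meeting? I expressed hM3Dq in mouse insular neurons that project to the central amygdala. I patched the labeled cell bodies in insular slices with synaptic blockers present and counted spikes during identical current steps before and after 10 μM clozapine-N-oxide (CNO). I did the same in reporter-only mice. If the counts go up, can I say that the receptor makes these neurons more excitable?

Yes, use the ordinary paired comparison. Subtract each cell's baseline spike count from its CNO count at matched current steps, then compare those changes with the reporter-only group, accounting for cells from the same mouse. A larger increase with hM3Dq supports your claim.

The direction becomes doubtful when hM3Dq is activated on axon terminals to strengthen a projection, because transmission can fall. That evidence is sparse and differs between labs, so check evoked currents if you ever try it. You are measuring firing at the cell body with synapses blocked, so your interpretation holds.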